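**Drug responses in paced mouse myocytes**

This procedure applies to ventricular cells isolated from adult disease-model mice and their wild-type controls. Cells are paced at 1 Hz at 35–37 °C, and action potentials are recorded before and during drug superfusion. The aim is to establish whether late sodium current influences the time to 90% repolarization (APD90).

The customary test is to add ranolazine and look for shortening, but 30 µM ranolazine lengthens mouse APD90 while blocking late current. Because IKr is negligible here, other targets are presumably responsible.

1. Choose 10 µM eleclazine, because it is more selective and should shorten APD90.
2. Dose both genotypes. Wild-type cells also shorten, which suggests a role for basal late current.
3. Confirm block at the same concentration, since duration alone cannot demonstrate it. Step from −120 to −20 mV for one second every ten seconds. Subtract the trace obtained with N-methyl-D-glucamine replacing sodium, integrate over 350–800 ms, and normalize to capacitance.
4. Report 100 × (drug APD90 − baseline APD90)/baseline APD90, so that each cell serves as its own reference. Include APD90 − APD25 to capture changes in late repolarization.
5. Interleave time-matched vehicle recordings, because drift can mimic a response.
6. Pilot each drug to estimate its effect size. Supporting data are sparse and may not hold at other concentrations or pacing rates, and they do not transfer to humans.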